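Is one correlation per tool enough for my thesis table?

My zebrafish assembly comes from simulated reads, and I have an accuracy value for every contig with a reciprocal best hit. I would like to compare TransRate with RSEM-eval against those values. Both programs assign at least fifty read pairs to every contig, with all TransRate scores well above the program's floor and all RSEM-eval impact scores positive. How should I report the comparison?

Correlate both scores with accuracy on the same complete set of matched contigs. Use Spearman's coefficient, giving ties their average rank. For your data, one coefficient per tool is enough.

You would need more if accurate contigs had been stripped of their reads by longer contigs containing the same sequence. Such contigs form a band of bottom scores, and including or excluding that band can change which tool leads, so both versions have to be shown. But all your contigs keep plenty of assigned reads under both programs, and none has a floor or nonpositive score. You have no such band to remove.

To put uncertainty on the comparison, resample contigs with replacement, keeping each contig's accuracy and two scores together. Recalculate the difference between the correlations each time, and take the middle 95% of those differences as your interval.

Your table should give the contig count, both coefficients, and the difference with its interval. Mention unmatched contigs separately. If the interval excludes zero, you can say which tool tracks accuracy better on this assembly.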